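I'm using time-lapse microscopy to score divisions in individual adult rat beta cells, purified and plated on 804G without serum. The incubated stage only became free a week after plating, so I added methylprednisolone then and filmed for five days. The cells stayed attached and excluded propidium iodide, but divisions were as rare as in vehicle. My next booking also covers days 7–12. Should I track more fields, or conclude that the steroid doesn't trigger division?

Movies of healthy, undividing cells can arise when the steroid arrives after the culture has lost responsiveness, which can happen by day 6. Dye exclusion won't reveal that loss, and more fields won't overcome it, so your recording cannot establish inactivity. Next time, begin 0.1–1 µM methylprednisolone and vehicle in the ordinary incubator on day 1, certainly by day 3. Refresh both every three days, including during filming on days 7–12. You won't have missed the action, because uninterrupted treatment keeps sending cells into division for around two weeks.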